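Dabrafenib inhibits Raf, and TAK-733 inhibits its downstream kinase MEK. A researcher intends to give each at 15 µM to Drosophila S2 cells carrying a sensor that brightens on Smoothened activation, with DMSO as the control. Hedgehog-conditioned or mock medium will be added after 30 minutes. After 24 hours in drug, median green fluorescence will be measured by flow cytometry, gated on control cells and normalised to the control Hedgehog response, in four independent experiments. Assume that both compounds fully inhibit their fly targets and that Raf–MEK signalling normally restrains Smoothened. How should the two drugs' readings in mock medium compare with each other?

Since Raf signals through MEK, fully blocking either should remove the same restraint on Smoothened. Differences in potency no longer matter under your assumption, and complete Raf inhibition also excludes the paradoxical activation that Raf inhibitors can cause at partial occupancy. For the readings to separate, one compound would need to do something substantial outside that pathway.

Toxicity is one possibility, because a day at 15 µM could change cell size, autofluorescence or sensor abundance. However, slower growth or reduced survival caused by losing Raf–MEK signalling would be shared by both treatments. Gating on control cells removes most debris and badly damaged cells, and the median resists a minority of abnormal ones. To change the comparison, one drug would have to injure much of the gated population selectively, and nothing here gives good reason to expect that. Scatter profiles and the fraction of events retained in the gate would help you spot it.

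The compounds could also contribute fluorescence or inhibit other kinases. Neither is an evident green fluorophore under blue excitation, so a direct optical contribution is unlikely to rival the sensor. Additional kinase targets are plausible at this concentration, particularly for dabrafenib, and could produce some mismatch. They would have to affect Smoothened or the sensor strongly to overturn the shared response, so I would not predict that in advance.

You should expect both drugs to raise fluorescence in mock medium above the DMSO mock value, and by roughly the same amount. Acting further downstream gives TAK-733 no inherent advantage, and normalising both to the same control Hedgehog response preserves their similarity. Your assumptions do not say whether the rise will reach the Hedgehog level, since that depends on how much of the restraint on Smoothened comes from Raf–MEK signalling.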